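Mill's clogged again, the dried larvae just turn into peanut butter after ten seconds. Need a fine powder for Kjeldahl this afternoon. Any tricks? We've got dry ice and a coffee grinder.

Use the dry ice and coffee grinder. The larvae are rich in fat, which smears as the mill warms, so you need to keep them brittle.

Chill 10 to 20 g of larvae on dry ice for 10 to 15 minutes, and grind a little dry ice alone to cool the cup. Add the larvae with about twice their volume of crushed dry ice and pulse for three to five seconds at a time, topping up as it disappears. Stop if it starts clumping and chill again. Wear insulated gloves and eye protection, work with good ventilation, and never seal the grinder or a tube with dry ice inside.

Tip the powder into a loosely covered dish with a cold spatula and let all the CO2 escape, until the weight stops falling. Cold powder picks up condensation, so run a moisture determination on a separate portion alongside the Kjeldahl. Don't sieve out the coarse bits, as they are mostly cuticle and belong in the sample.

If it still smears, use a mortar chilled with dry ice. A uniform paste also digests perfectly well: mix it thoroughly, weigh about 0.5 g onto nitrogen-free paper and drop the lot in, with paper in the blank too. Run triplicates and ramp the heat slowly, because fatty samples foam.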